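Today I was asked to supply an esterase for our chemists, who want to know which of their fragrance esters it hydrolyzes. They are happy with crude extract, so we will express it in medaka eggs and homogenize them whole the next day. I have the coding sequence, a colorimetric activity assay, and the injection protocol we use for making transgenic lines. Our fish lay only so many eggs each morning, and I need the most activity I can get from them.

Our protocol aims at the cytoplasm because little passes from medaka yolk into the embryo. But do I need the esterase in the embryo? Everything goes under the pestle, so enzyme made anywhere in the egg counts.

That makes yolk injection the better choice, as long as I use ef1αA. This pairing should give roughly 3.5 times the cytoplasmic activity. I can't simply borrow a β-actin vector or use mRNA. They about match ef1αA in the cytoplasm, but neither benefits much from the yolk.

I'll clone the gene behind ef1αA in a Ds plasmid and prepare it at 10 ng/µL with 100 ng/µL Ac mRNA. Each one-cell egg gets 2–4 nL in the yolk. I should expect to lose about a third, rather than a sixth, which still leaves me about threefold ahead per egg injected.

After a day at 28°C, I'll homogenize 40 fluorescent eggs, yolk included, in 50 µL of buffer and clear the extract. Uninjected eggs will reveal background hydrolysis. The ranking rests on luciferase alone, so I'll check both sites with the esterase first.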